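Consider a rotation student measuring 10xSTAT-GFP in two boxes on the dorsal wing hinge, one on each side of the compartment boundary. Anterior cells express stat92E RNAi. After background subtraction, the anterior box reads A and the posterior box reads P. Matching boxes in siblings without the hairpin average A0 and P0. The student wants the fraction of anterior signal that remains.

Write A = kA0, where k is that fraction. Losing Stat92E derepresses Unpaired, which spreads to responsive posterior cells and can even alter their fate. Thus P = gP0, with g expected to exceed one by an unknown amount.

The internal ratio is A/P = (k/g)(A0/P0). Even after correcting for natural asymmetry, it yields k/g, which underestimates what remains. Instead, calculate k = A/A0 and g = P/P0 separately.

The inhibitor determines g. To keep it near one, use truncated, dominant-negative Domeless, which retains ligand while blocking the response.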